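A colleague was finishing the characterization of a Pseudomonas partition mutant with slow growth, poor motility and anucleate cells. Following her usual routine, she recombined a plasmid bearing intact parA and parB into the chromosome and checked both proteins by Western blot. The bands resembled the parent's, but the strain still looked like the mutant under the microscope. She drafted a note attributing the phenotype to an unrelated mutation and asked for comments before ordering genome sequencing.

The note's conclusion is premature, because she has not yet restored the locus. Her strain still contains vector DNA, a duplication and the mutant allele. In P. aeruginosa parB mutants, this arrangement can leave segregation and motility defective despite ordinary-looking levels of both proteins, whereas resolving it restores them. That observation is unquantified and comes from a single allele and background, but she can readily test whether it applies here.

She should select a second crossover, rebuilding with sacB if her plasmid lacks a counterselectable marker. PCR and sequencing must then confirm a clean wild-type locus, since excision can also leave the mutation behind.

Next she should examine this revertant alongside the parent, mutant and integrant, matching medium and growth phase. Full rescue calls for at least 5,000 scored cells, plus separate swimming and swarming assays. Faster growth is insufficient.

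If the revertant is normal, the phenotype belongs to the replaced region, possibly including effects on ParA or adjacent genes. If it stays defective, her search for another mutation becomes well justified.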